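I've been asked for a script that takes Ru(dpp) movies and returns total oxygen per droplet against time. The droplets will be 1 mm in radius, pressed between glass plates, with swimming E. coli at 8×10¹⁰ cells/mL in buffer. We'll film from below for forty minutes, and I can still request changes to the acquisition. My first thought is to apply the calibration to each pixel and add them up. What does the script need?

It needs a mask before it needs a sum. At this density oxygen penetrates roughly 300 µm, far short of the radius, so I expect an anoxic core of concentrated, immotile cells. The dye dims there, and my calibration would count that dimness as oxygen and inflate the total.

I'll request a bright-field image with every dye frame. The script must redraw the core each time, since it may persist, shrink or disappear. Outside that outline I'll calculate c = (I₀/I − 1)/K, where I is intensity, I₀ its oxygen-free value and K the calibrated quenching constant. Multiplying by pixel area and gap height, then summing, gives the amount. I'll also flag profiles that climb inward or fail to approach zero at the outline.

If anyone wants core pixels converted, even with a density correction, I first need zero readings from sealed, deoxygenated dye in our chamber, both alone and with settled cells as crowded as the core.

Version one will output the shell total and, separately, the core area labelled inferred anoxic.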